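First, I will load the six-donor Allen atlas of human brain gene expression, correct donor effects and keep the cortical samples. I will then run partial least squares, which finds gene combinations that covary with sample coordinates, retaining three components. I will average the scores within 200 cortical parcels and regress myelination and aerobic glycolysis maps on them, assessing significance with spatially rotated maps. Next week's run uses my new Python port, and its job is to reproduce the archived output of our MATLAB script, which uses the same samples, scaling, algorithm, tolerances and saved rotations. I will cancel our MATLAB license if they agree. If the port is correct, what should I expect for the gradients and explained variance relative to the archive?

Both programs start with the same samples and apply the same donor correction and scaling, so the matrices entering partial least squares should differ only by rounding. Double precision carries about sixteen digits, and summing across thousands of genes in a different order costs only a few. Differences between donors, or any weakness in the correction, pass equally into both outputs and cannot separate them.

Extracting the components is where something could visibly change. A singular vector and its negative are equally valid, and different linear algebra libraries may return either. If a component flips, its gene weights, scores and loadings flip together. The two minus signs cancel in the reconstruction, leaving explained variance unchanged. Parcel averaging preserves the flip, and the corresponding regression coefficient reverses to compensate, so the fitted myelination and glycolysis maps stay the same.

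Could components also swap or mix? That would require competing directions to be so nearly tied that rounding decides between them. The disturbance scales roughly as the numerical error divided by the gap between singular values, so even a relative gap of one in a thousand leaves it negligible. Such a close tie is very unlikely in measured cortical expression, and matching algorithms and tolerances remove the other usual reasons for different solutions.

The significance test would ordinarily add sampling noise, because the two languages need not generate the same random rotations. Here the rotations are saved, so each null regression receives the same data. The p-values for model fit should therefore be identical, barring a null value within rounding distance of the observed one.

I would expect, with high confidence, the same three gradients in the same order and the same explained variance, to within numerical tolerance, with a possible overall sign reversal for each component. Align those signs before comparing. Any substantial difference remaining would point to a porting error, while agreement would meet your condition for canceling the license.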